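What else answers to your marker? Calcein, a dye used to measure bone mineral in zebrafish, also stains the dead tips of skin spikes on the jaw. These inflate the bone reading unless they are located independently, by depth or position, and left out.

Likewise, stool from people with short bowel syndrome can contain most genes of a bile acid pathway while almost lacking its products. Other bacteria probably contribute similar genes. In both cases, an accepted identifier takes in strangers when used in a new setting.

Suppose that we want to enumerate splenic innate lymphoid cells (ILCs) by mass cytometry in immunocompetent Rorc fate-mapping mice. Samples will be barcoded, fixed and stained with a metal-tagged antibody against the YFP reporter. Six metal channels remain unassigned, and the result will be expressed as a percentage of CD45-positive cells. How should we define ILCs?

A definition built on this reporter would also rely on a shared identifier, and so risk overcounting. T cells carry YFP as the spikes carry dye, and adding CD90 or CD127 resembles adding more shared genes. Those with little surface receptor could be reported as ILCs.

In fluorescence cytometry, T cells can make up roughly 40–80% of the gate after CD3 and TCRβ exclusion, and gating out CD5-positive cells removes them. Suspect the same with metal tags, and check as follows.

1. Assign separate channels to CD3, TCRβ and CD5.
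2. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, YFP-positive cells.
3. Set the CD5 boundary using the sample's T cells and a control omitting that antibody.
4. Run a RAG-deficient reporter spleen, whose gate should lack CD5-positive cells.
5. If it does, report only CD5-negative cells as ILCs, and show the plot.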